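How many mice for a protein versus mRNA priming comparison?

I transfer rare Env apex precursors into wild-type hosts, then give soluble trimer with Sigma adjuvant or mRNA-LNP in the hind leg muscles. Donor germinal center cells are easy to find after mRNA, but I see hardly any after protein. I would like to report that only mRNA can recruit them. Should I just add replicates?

**Best answer**

That pattern can come from a perfectly usable protein given by an unfavorable route. With scarce precursors, apex trimer in Sigma adjuvant may do almost nothing intramuscularly even though it primes intraperitoneally. Extra replicates would leave that ambiguity untouched.

Spend the mice on an intraperitoneal arm and read out the spleen. For each animal, dilute 10 μg of trimer in 100 μL of PBS, add an equal volume of adjuvant, and allow at least 25 minutes of mixing. Inject the 200 μL one day after transfer. Look for epitope-specific donor germinal center cells on day 8, then on day 13 alongside your mRNA nodes. Your leg-injected protein now becomes the route control.

Also test serum for epitope-specific IgG. Its absence argues against having merely picked the wrong nodes, although it says nothing about what another route could achieve. Before believing a negative, run an intraperitoneal positive control at roughly 100 precursors per million. Near one per million, expect weak, brief responses even intraperitoneally.

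This behavior is documented for just one trimer and adjuvant pairing, so let your own two protein arms decide.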